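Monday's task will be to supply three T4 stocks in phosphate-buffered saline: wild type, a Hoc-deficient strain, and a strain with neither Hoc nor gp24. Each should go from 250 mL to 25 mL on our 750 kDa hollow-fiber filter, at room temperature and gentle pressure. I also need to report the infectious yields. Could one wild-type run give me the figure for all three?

Normally I would calibrate with wild type, but that overstates the yield of T4 lacking both gp24 and Hoc, which loses more infectivity in this process. Tested strains retaining either protein suffer less, though they aren't necessarily spared.

Each strain therefore needs its own small run, with time-matched controls left in broth or simply diluted 100-fold into the saline. I will multiply plaque titer by volume and express each output as a fraction of its input. I will report three separate recoveries and scale up the strains that consistently come through well.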